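Two copies of the transgene wzIs30, used to switch on a worm's egg-laying neurons with light, leave those neurons malformed in some animals. The reason is unknown, but the resulting shortage of eggs could be blamed on a mutation under study. In general, a standard tool may alter the readout before the experiment begins.

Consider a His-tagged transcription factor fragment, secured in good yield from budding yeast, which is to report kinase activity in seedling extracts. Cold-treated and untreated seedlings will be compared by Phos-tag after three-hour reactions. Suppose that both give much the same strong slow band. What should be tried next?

The production strain has been presumed inert, and any mark it leaves will be read as the sample's biology. Like the transgene, yeast is present in the history of every measurement. Its kinases may have filled the available sites, making a real cold response look absent. Unlike malformed neurons, though, this alteration should be reversible.

Even fragments without kinase domains can come out of E. coli phosphorylated, probably by the host, so switching to bacteria is no guarantee. First test the suspicion by running the unreacted fragment with and without phosphatase. If it is already shifted, treat the batch with untagged alkaline phosphatase, recover the fragment on nickel resin, and recheck it. Repeat the comparison, scoring only the rise above a reaction stopped at time zero.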